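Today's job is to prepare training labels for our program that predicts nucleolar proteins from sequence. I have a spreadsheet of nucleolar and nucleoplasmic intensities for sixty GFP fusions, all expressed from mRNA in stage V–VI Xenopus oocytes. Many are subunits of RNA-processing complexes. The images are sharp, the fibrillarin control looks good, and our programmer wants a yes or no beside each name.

A quick threshold would label true residents such as dyskerin as negatives. Oocyte nucleoli predate the injection, and newcomers can fail to accumulate, probably because their sites are occupied and seldom vacated. Partners are no guide, since Gar1 and Nhp2 accumulate while Dkc1 and Nop10 do not detectably. I will mark nuclear but unenriched fusions as unresolved, inject 100–500 pg into one- or two-cell embryos, and remeasure after gastrulation. Dyskerin accumulates there. Evidence for other core subunits is lacking, so each needs its own test before I label it.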